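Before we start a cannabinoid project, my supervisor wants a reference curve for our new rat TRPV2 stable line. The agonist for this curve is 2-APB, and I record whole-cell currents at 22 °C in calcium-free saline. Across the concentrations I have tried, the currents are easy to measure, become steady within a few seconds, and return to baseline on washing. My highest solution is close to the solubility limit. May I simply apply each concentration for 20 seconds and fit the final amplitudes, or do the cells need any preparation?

Yes, go ahead and fit those amplitudes. Special preparation becomes necessary when an agonist is so weak and slow that no soluble concentration gives a useful, settled current at room temperature. Some cannabinoids behave that way, and they call for a single drug-free excursion to about 60 °C before a series at 42 °C. What decides your case is that the 2-APB current is steady within seconds. A 20-second reading already captures the plateau, and prior heating would change the very sensitivity you want to document.

Choose six to eight ascending concentrations, from barely active to the highest that remains dissolved, and match the DMSO among them. Record a baseline at 22 °C, average the last three seconds of each step at a fixed voltage, and take the difference. Repeat a middle concentration at the end to check stability, and test both vehicle and the parental line.

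For each cell, fit I = Imax/[1 + (EC50/c)^h], with c as the 2-APB concentration and h as the slope coefficient. Provided the upper points flatten, quote the EC50 together with its voltage and temperature.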